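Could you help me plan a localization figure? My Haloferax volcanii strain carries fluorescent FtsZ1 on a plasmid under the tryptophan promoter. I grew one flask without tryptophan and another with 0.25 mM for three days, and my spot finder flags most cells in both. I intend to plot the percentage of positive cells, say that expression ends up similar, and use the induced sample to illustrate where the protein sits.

That figure could overstate your uninduced foci about tenfold and present aggregates as normal localization. The promoter leaks in stationary phase, and a little polymerizing protein probably suffices to trigger your spot finder. Uninduced cells tend to hold several small, dim spots, whereas continuous induction, even at 0.25 mM, tends to give one large, bright focus. A percentage treats these as identical.

1. Prepare precultures without tryptophan. Confirm that trpA is on the plasmid or chromosome, because the supplement an auxotroph needs already induces expression.
2. Dilute into fresh medium and allow 12 to 18 hours of growth for your low baseline. Induce parallel cultures at dilution, titrating between 0 and 0.25 mM.
3. Use one set of acquisition settings that covers at least a tenfold intensity range without saturation. If uninduced cells look empty on the shared display, add a labelled, rescaled panel. Start its maximum near one tenth of the induced maximum above background, then adjust.
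4. Put spot number, size and intensity beside your percentages, and count rings separately. This matters most for your claim about expression. Calculate each cell's mean pixel value minus background, and plot it on a logarithmic axis alongside plasmid-free cells.
5. Image at 0, 6, 12 and 18 hours after dilution. Expect uninduced spots to give way to midcell rings by about 6 hours and disappear by about 12, though faint rings may remain. If bright single foci persist in induced cells, reduce or shorten induction before choosing your localization image.

The tenfold ratio is only a starting estimate, since it rests on limited evidence from one fusion and may depend on the plasmid backbone. Measure your own with the same plasmid in both flasks. Describe persistent foci as probable aggregates, because brightness and persistence are not biochemical proof.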